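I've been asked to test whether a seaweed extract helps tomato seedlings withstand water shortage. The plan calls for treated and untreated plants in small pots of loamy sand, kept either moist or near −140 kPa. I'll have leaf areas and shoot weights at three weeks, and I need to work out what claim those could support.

My first instinct is to compare dry-to-moist ratios and credit any gain to coping with less water. But this soil can get about three times harder to penetrate when dried that far. Young wheat is stunted by such resistance even with water and nitrate to spare. I can't assume tomato behaves identically, but I should allow for it. An extract that helped plants in hard ground might give me the very same ratios.

I'll plant spares for all four groups, pack them alike, and let the seedlings bring the dry ones to target. Then I'll take root-zone readings with a 2 mm, 30° cone penetrometer. Low, matching values would let me set hardening aside. Higher values in dry pots would confirm harder soil, while leaving open how much growth it costs.

I also need equal feeding and matched drying rates, since bigger plants could empty their pots sooner.

If we later want a mechanism, I'd begin by trying to change strength independently of matric potential. For this job, I'll tabulate both and describe any benefit as reduced sensitivity to soil drying.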